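A nanobody, or small antibody fragment, may ignore its receptor on cells until a drug occupies the receptor's pocket. It can touch both at once, and leftover drug possibly favours such binders during selection. A drug-free screen discards them.

Likewise, an enzyme that builds carbon chains can give no product once its carrier domain is cut loose, possibly because the tether helped the parts meet. In both cases, omitting a supporting piece makes competent partners look incompetent.

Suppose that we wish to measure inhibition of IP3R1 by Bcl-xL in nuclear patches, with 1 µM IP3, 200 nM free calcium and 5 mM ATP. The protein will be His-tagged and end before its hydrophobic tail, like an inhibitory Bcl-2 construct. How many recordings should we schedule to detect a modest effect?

Replication helps only if the reagent retains the effect. The tail, like the drug or the tether, is a support that has been left out. It may gather or orient Bcl-xL at the membrane, or touch the channel. Extra recordings would merely make a false negative more convincing.

Purified Bcl-2 inhibits without its anchor, but Bcl-xL does not, even at 1 µM, so the design cannot be borrowed. Schedule production of residues 1–233 first, then an intact mass measurement to exclude clipping. Since well-folded protein can still be inactive, confirm that about 20 nM halves Bax-driven leakage from liposomes. Then run pilot patches at 0.1, 0.3 and 1 µM, and calculate the sample size from their scatter.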